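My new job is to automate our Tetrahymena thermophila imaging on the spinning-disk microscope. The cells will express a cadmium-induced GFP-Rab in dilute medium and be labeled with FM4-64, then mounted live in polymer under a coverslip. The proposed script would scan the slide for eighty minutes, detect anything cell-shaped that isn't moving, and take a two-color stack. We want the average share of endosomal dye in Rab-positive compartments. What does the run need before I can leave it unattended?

I should make the script image early and stamp each stack with slide age, and I should review the dye images myself. Cells mounted like ours can form apparent multivesicular phagosomes that fill with FM4-64, and a motion filter will happily accept them. The evidence is thin and qualitative, but affected cells grow more frequent with time and are particularly evident in polyethylene oxide (PEO). Whatever their origin, these bodies pull the overlap down if they lack our Rab and can push it up if they have it.

I will standardize the mount first. I'll label with 5 µM FM4-64 for 5 minutes, pellet, and resuspend in about 40 µl of supernatant. That gets mixed 1:1 with 6% PEO of about 900 kDa, made in 0.2% yeast extract with 0.003% iron EDTA. I could use 6–10% poly(ethylene glycol)-polyalanine (2000–1500) diblock copolymer in the same medium, but I can't count on it to prevent the structures.

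Next comes a pilot, with half the labeled culture mounted and half left swimming. At about 10, 30, 60 and 80 minutes, I'll score 30–50 cells on the running slide and as many on a newly made one. Normal food vacuoles and posterior endosome clumps won't count against a cell.

If the structures stay rare, the script can sample as proposed. If they are equally common on both slides, I need unlabeled, uninduced and polymer-free cells before I call them artifacts. If they climb only on the running slide, the schedule needs changing.

I could also keep only cells with few or none. That isn't established as more accurate, and it might throw away real biology. It would require a rule set in advance, selection with GFP hidden, a rejection log, and overlap calculated with and without those cells.

I'll hold that option in reserve. The pilot comes first, and if it shows a buildup, I'll try several short scans on fresh slides.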